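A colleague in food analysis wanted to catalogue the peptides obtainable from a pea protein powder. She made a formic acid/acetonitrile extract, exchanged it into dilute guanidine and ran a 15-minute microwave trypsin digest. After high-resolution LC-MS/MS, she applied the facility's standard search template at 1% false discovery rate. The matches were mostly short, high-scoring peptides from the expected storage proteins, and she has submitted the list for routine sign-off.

The matches may well be correct, but the catalogue could be missing most of the identifiable peptides. Standard templates usually allow two missed cleavages, while such a hurried digest can leave many more per peptide. Her short matches offer no reassurance, because the template itself selects for them.

She should return to the raw file and plot M = z × (m/z − 1.0073) across all fragmented ions, whether or not they were assigned. A broad population over 3,000 Da would suggest unfinished digestion.

The essential revision is to search again with five missed cleavages, accepting masses to about 6,000 Da and the corresponding lengths and charges. Bacterial extracts treated this way tend to yield two to three times as many peptides, but that is not established for pea powder. She can find out by running two, three and four as well, under otherwise identical conditions, and exceeding five if identifications keep accumulating.

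I would approve the list from the lowest limit near the plateau, once the additions show extra uncleaved sites, scores well above decoys and credible isotope envelopes. A large increase would also justify revising her digestion.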